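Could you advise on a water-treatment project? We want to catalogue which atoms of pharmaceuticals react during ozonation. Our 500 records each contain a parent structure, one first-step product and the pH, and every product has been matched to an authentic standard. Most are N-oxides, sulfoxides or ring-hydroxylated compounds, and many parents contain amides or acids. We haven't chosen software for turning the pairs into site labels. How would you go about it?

Uncertain structures usually limit this kind of work, but your authentic standards remove that concern. I would think instead about the reagent being absent from the records. When a finished object has pieces that appear nowhere among its stated ingredients, a matching program may draw them from the wrong place. It then sees changes in regions that were left alone.

Ozonation supplies your extra oxygen, yet the only oxygens that a mapper can see beforehand belong to the drug. It might transfer one from an amide to the new hydroxyl or oxide, and your catalogue would list a resistant group as ozone-reactive.

Which programs stumble has to be learned by testing. With similarly incomplete metabolic records, RXNMapper is exactly right about half the time, whereas maximum common substructure (MCS) alignment and LocalMapper each reach about two thirds. RXNMapper's surplus of partly right answers probably comes from such transfers. This is evidence from one metabolism database, so for ozonation treat it as grounds for suspicion.

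Begin with MCS, after standardising charges and tautomers, including the way that oxides are drawn. When the product contains the entire parent, label the atom with a new neighbour. Have a chemist independently label about 140 random records, and score each candidate program for exact, partial and neighbour-only agreement separately. Choose on exact agreement, and examine the partial cases for parent oxygens reassigned to the added group.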